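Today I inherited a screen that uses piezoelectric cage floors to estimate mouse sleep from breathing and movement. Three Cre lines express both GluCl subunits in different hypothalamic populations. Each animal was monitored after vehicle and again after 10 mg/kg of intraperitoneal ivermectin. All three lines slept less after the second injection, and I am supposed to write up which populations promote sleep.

I cannot name any yet. This dose alone can increase waking at the expense of NREM and REM sleep, whatever sensor records it. I will report that resemblance and repeat with β-only controls, which lack working channels. The window seems narrow, with 5 mg/kg usable and 2.5 mg/kg ineffective. Since evidence is limited, I will verify that 5 mg/kg spares control sleep on EEG/EMG and silences each population. Each line's effect will then be its ivermectin-minus-vehicle change minus the same change in its controls.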